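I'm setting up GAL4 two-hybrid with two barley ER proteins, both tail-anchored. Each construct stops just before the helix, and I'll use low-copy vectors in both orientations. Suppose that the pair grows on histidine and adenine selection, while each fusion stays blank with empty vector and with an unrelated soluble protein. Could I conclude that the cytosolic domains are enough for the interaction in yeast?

Most people would first suspect self-activation, which your blank controls would exclude. What catches my eye is the use of shortened proteins, since a discarded region may provide contacts or positioning that an interaction needs. Bcl-xL, for example, can lose its ability to inhibit a calcium channel when its membrane anchor is cut off. Likewise, removing the anchor from a tail-anchored ER protein can erase a two-hybrid signal that the intact pair gives.

But that problem misleads by making a real interaction vanish, so it needs a negative result to act on. You are supposing growth, with both anchors absent. Whatever they might add in the plant, the signal evidently wouldn't require them.

So yes, you could. Run the constructs you have designed, score both selections against your controls, and, if the pair grows as described, report that the cytosolic domains suffice in this assay.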